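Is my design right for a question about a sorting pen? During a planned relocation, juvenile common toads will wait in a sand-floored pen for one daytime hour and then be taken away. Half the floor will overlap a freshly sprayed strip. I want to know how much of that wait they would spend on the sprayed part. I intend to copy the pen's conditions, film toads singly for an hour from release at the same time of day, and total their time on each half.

Match the recording to the period you need to know about, which your design already does. Start at release and stop at one hour.

Short choice tests cause trouble when someone uses them to decide whether a product is avoided at all. Juvenile common toads spend roughly half of the first hour on freshly sprayed sand even with formulations they clearly avoid over 24 hours. That broader question needs a full day of recording, or a pilot supporting less. Your toads leave after an hour, so anything they might have done later has no bearing on their time in the pen.

Check an untreated pen for side bias first. Then calculate 100 × treated time / (treated time + clean time) for each toad, and report the group mean with a confidence interval. To test for a preference, compare the individual values with 50% using a Wilcoxon signed-rank test. If nothing shows up, say that no avoidance was detected during the one-hour wait. Go ahead with the hour as planned.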